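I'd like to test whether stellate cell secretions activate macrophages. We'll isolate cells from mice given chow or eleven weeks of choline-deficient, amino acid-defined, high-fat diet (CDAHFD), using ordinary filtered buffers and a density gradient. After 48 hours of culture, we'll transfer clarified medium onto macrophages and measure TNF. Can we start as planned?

Your two groups may differ in what comes along with the cells. Disease can admit microbes to an organ, beyond the reach of sterile technique, and whatever they release in culture then looks like a product of the diseased cells.

CDAHFD liver preparations can regularly carry bacteria, probably from the gut, when chow preparations don't. Macrophages answer bacterial products with TNF, even in clarified medium, so you could report an inflammatory stellate signal that isn't there.

Before starting, supplement every buffer from digestion onward with penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL. Continue antibiotics in culture, and treat the chow group identically. Inspect a pilot daily alongside a buffer-only well, and assay the conditioned media for endotoxin, which killing bacteria won't remove.

Find out which cells are secreting, too. Despite their fibrosis, these livers yield fragile cells packed with green-autofluorescent droplets. They seem to be stellate cells but have some macrophage traits, so co-stain for desmin, CD45 and F4/80 before collecting medium.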